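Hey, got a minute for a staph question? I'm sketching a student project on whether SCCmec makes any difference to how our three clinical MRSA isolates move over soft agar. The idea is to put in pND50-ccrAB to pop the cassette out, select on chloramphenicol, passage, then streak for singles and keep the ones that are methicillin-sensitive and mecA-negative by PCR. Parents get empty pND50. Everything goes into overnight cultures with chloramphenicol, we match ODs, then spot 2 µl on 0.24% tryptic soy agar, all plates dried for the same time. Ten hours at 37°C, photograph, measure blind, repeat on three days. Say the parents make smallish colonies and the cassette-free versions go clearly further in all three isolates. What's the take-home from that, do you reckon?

My first thought is that the two groups differ in more than the cassette. With chloramphenicol in the overnights, the cassette-free cells still carry the ccrAB plasmid, while the parents carry empty vector. Could the recombinases themselves increase spreading? They would have to raise surfactant output or growth substantially in all three backgrounds. But CcrA and CcrB are site-specific DNA recombinases with no established role in controlling spreading, and any burden from making them should, if anything, shrink colonies. The vector backbone and antibiotic exposure are matched, so I think this is an unlikely explanation.

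Next I wonder about passaging and picking single colonies, since spreading depends heavily on agr, which mutates readily in culture. Those mutations usually destroy agr function and reduce spreading, though. To get your result by accident, I would need a gain in spreading in three separate lineages, which is much harder to believe.

Cassette loss, by contrast, offers a sensible mechanism. Some SCCmec types, notably II and III, carry psm-mec, whose RNA dampens agr activity and thereby the production of the surfactant peptides that help colonies slide. Shedding the cassette might also help growth somewhat, but that would still be a real consequence of losing it.

So my take-home would be that SCCmec restrains colony spreading in these three isolates, and removing it lets them spread further. I wouldn't pin that on mecA or methicillin resistance itself, since the whole cassette goes, or extend it to every MRSA. The design supports that conclusion as it stands. If the student has time, typing the cassettes and testing for psm-mec would be the natural next step, and showing that plasmid-cured derivatives still spread widely would be a tidy extra.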